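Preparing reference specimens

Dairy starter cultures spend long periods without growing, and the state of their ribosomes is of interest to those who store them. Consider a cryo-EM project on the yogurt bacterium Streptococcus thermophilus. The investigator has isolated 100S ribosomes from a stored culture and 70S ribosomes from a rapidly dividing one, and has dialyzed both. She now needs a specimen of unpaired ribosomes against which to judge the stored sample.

Make the reference from a mutant lacking hibernation promoting factor (HPF) or its dimerization domain, and examine wild-type 70S as a potential source of dimers. This organism has long-form HPF, which pairs with itself. A ribosome bearing it can sediment alone and probably acquire a partner afterward, so rapid growth and a clean peak do not ensure unpaired particles. Inspect the dialyzed fraction for recurring 30S–30S contacts. Such inspection matters because the evidence comes from one species. The expectation does not extend to Escherichia coli, which dimerizes its ribosomes differently.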